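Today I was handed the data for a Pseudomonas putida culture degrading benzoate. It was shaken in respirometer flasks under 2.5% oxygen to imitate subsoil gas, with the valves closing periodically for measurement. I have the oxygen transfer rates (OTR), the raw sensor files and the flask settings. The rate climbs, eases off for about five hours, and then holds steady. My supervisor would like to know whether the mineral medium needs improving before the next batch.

It is tempting to read that slow bend as a nutrient running low, because oxygen limitation in air normally makes a sharp corner. At 2.5%, though, I should expect hours of rounding even in adequate medium. A given uptake takes about eight times the share of headspace oxygen, so the driving force for transfer weakens as the culture asks for more.

I will start with the sensor files, looking for dips at each closure and a sinking baseline. The fractional dip should be about OTR × liquid volume × closure time × RT / (oxygen partial pressure × gas volume). Finding depletion will not prove that it caused the bend. That link is unconfirmed, and oxygen affinity may play a part.

Next I will mark where ln(OTR) stops being linear in time, and compare the plateau with the transfer coefficient times the saturation concentration under our feed. I expect it slightly below that.

The deciding run needs three filling volumes, plus extra nitrogen source at one of them. If larger fills slow sooner and level lower, while the supplement changes nothing, I will recommend keeping the medium.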